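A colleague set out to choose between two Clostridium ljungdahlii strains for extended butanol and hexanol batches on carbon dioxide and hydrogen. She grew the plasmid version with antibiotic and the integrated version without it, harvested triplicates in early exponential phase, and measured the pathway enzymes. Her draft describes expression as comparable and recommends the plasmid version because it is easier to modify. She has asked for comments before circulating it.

Most people would start with an exponential harvest, because it gives tidy replicates. It only establishes that the strains begin alike, however. By stationary phase, plasmid expression may have fallen despite selection while chromosomal expression holds or rises. For extended batches, that divergence could reverse the recommendation.

The main revision is to repeat the harvest later. She should track density, pH and products to locate each plateau, then sample triplicates on entry to stationary phase, with gas available and before density falls. She should also match the pH regime and, if the integrated strain is resistant, the antibiotic exposure, since the drug itself can reduce production.

If affordable, early samples from those same cultures would let her divide late pathway abundance by early abundance. A ratio clearly under one would show fading and justify testing for plasmid loss or deletions, though it would not identify the cause.

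The connection between late expression and output rests on little evidence. She should check final alcohol titers and choose by those if the rankings conflict.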